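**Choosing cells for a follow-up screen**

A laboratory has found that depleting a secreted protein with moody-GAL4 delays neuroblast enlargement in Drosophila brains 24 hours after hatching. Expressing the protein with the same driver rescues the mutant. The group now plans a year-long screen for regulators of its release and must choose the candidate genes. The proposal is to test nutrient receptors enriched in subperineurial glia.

The telling detail is that both experiments rely on moody-GAL4 in the early larval brain. There it labels most subperineurial glia but also just under half of the neuropil population, comprising astrocytes and ensheathing glia. If these deeper cells supply the protein, the screen would draw its candidates from the wrong cell type. Rescue offers no assurance, because a secreted protein can work when supplied by cells that never normally make it.

The source should therefore be resolved before the genes are chosen. Since the driver's pattern is only sparsely documented, begin by crossing the laboratory's own stock to UAS-histone-RFP. Reproduce the original age, food and temperature, stain for Repo, and image complete hemispheres. Without consulting RFP, assign each glial nucleus to a subtype by position and morphology. Then record what share of each subtype is labeled.

Next, repeat the depletion with drivers shown in the same way to separate the labeled populations. A delay that remains when neuropil glia are spared supports the proposed screen. A delay from neuropil depletion calls for candidates from those cells. Until this is known, the list should cover both.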